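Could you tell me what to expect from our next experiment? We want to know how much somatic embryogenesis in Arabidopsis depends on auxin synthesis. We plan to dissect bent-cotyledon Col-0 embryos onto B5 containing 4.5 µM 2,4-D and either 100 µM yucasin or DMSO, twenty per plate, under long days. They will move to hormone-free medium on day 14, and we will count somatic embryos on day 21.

Your readout is something that only living tissue can make, and you collect it after a long treatment. Whenever that is so, destroying the tissue gives the same score as blocking the process. Mouse physiologists meet this when they delete an inhibitory receptor subunit in the adult hypothalamus. The neurons can die over weeks, probably from overexcitation, so obesity credited to altered signalling may come from a lesion.

Your count rests on the explants staying alive. If they die, a partial need for auxin synthesis will look absolute, and thriving DMSO plates won't reveal the mistake.

You may well get zero, because freshly dissected embryos can all die when plated straight onto yucasin. The evidence is thin and the reason unknown, but one day without the drug lets them survive. Start everything on B5 with 2% sucrose and 4.5 µM 2,4-D. Next day, transfer both groups, to yucasin or to matched 0.1% DMSO. On that schedule, expect living explants with a reduced yield. Record survival and growth separately from embryo number, and interpret no zero until you know that the explants lived.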